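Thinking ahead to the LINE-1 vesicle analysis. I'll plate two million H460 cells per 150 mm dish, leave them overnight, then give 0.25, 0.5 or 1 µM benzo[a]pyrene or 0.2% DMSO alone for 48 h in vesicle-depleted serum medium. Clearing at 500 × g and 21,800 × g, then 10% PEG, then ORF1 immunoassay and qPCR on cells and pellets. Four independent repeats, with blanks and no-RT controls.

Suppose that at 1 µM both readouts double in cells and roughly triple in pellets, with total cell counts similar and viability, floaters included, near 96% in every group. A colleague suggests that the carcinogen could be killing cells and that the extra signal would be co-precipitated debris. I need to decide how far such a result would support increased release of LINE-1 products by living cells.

An H460 cell attaches overnight, takes up benzo[a]pyrene and gradually metabolises it, accumulating some DNA damage over 48 hours. It could die and spill ORF1 and RNA, or stay intact while making and shedding more. Here it appears to reach harvest alive, with doubled LINE-1 content.

The debris concern is reasonable because PEG collects protein and nucleic acid complexes as well as vesicles, and a few dead cells can contribute appreciably. However, treatment-induced killing should leave more dead floaters or, if corpses disintegrated extensively, fewer cells. Neither appears. Apoptotic bodies and large fragments would also mostly be removed by the 21,800 × g spin.

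The background 4% of dead cells would carry twice as much LINE-1 after treatment, so their contribution could double. Tripling through debris alone would require essentially the whole pellet signal to come from dead cells, plus roughly 50% more death, such as 6% against 4%. That small shift is not strictly excluded, but both conditions must hold, and four repeats with matching viability give no sign of it.

The result would therefore reasonably support increased release of LINE-1 products from a living population, with carcinogen-induced killing an unlikely explanation. Much of the rise may simply follow the doubled cellular content, so it would not establish selective export. Showing that the products are inside vesicles would additionally need density separation or protease and nuclease protection with and without detergent.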